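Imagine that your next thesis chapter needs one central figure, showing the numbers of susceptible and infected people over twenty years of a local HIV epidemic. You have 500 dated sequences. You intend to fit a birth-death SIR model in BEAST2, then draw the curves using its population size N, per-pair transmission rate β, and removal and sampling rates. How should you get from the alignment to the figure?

Take N and β from approximate Bayesian computation with a tree-shape kernel, and use BEAST2 for removal and sampling. Your susceptible curve starts near N, and on idealized simulations, BEAST2 v2.1.3 with default priors overshoots N about fivefold while typically undershooting β about tenfold. The chains converge anyway.

So build a rooted, time-scaled maximum-likelihood tree. For every proposal in a Markov chain, simulate ten trees and prune them randomly to 500 tips. Ladderize each tree, yours included, rescale it by its mean branch length, and average the normalized subset-tree kernel scores against yours. Closer resemblance makes acceptance likelier. Since experience with BEAST2 differs across labs, also feed your version and priors several simulated alignments like yours, and see whether the known values come back.

Is this sure to give the right curves? No. You can rely on much better recovery of N and β in simulated data, but accuracy on real sequences isn't established for either method. Draw the figure from the tree-shape estimates, with bands that carry their uncertainty.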